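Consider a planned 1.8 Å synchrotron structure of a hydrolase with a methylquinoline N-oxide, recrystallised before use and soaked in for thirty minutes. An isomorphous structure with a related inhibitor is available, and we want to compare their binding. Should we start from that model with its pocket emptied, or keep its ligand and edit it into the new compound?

Editing fixes the molecule's identity in advance, although it must pass through an energetic measurement. Delicate bonds can change in the very step that reports on them. Thus a bulky label used to detect extra sulfur on proteins can make linked subunits appear separate, probably by breaking their bridge.

Here the delicate bond is N–O. Probably under the X-rays, the oxygen can travel about 2.6 Å to a ring carbon. An edited ligand could still refine respectably, and our comparison would include contacts to an atom that isn't there.

Start with the pocket emptied, including its waters, because recrystallisation guarantees nothing after exposure. Orient the ring in the difference map using its methyl group, and find the oxygen. Keep the N-oxide if that density adjoins nitrogen. If it adjoins C2, refine the 2-quolone alongside it with separate restraints, deposit the better-supported species, and record which compound was soaked.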